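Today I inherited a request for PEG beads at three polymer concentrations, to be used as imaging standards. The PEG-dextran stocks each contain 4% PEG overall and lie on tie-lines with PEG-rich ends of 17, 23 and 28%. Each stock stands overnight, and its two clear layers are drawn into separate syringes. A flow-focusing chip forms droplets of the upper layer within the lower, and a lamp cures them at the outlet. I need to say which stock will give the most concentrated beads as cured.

Can I trust the endpoints here? They mislead when a mixture is vortexed and cured at once, because the phases apparently become partly blended and polymer content then follows overall PEG. But these layers equilibrate overnight and enter the chip separately. Each droplet is simply a portion of the settled upper phase, so the shared 4% does not set its concentration. I will read the tie-lines as usual and report about 17, 23 and 28% at curing, with the third stock highest. Later swelling will change the absolute values.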